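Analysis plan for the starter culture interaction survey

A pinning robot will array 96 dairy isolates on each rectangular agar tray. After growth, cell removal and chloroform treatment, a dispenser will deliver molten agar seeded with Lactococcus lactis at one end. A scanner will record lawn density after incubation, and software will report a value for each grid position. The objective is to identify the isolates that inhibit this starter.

Grid values will be provisional, because flowing agar may carry poorly diffusing peptides into other positions, making inactive isolates look positive. We will review uncropped images without a circularity filter and retain streaks and remote patches as possible activity. Positions they cross will be classed as unresolved.

Final calls will require repeated inhibition with one isolate per plate and intact producer-free controls. An untraceable patch will trigger retesting of every isolate on its tray. Transport is unverified in this format, so replicate trays will be filled from the opposite end to see whether streaks change direction.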